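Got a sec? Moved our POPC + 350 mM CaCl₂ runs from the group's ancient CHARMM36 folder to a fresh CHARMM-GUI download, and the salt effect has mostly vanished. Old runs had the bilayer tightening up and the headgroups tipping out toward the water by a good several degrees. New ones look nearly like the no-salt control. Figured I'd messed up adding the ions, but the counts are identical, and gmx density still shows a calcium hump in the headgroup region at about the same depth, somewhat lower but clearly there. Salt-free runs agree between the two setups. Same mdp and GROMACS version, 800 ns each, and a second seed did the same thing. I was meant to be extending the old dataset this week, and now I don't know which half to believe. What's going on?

Almost certainly the new download includes calcium NBFIX corrections that your old folder lacks. They weaken direct binding to phosphate, so calcium can sit at a similar depth while staying hydrated and barely perturbing the lipids. That's why gmx density hides most of the change.

To confirm, compare the calcium (CAL) entries under nonbond_params, then count ions within the first RDF minimum, about 0.325 nm, of any phosphate or carbonyl oxygen, each ion once. Expect far fewer per lipid in the new runs. Rerunning the new setup with only those entries removed should restore the effect.

Don't pool the datasets. The old parameters overbind, and the corrected ones underbind on POPC, so judge both against Altenbach and Seelig's NMR headgroup order parameters for POPC with CaCl₂. Match the concentration in mid-water, since binding depletes it. This week, use the old files only if you need continuity, state the overbinding, and check that ions actually unbind within 800 ns. For quantitative binding, I'd test prosECCo75 against the same data.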